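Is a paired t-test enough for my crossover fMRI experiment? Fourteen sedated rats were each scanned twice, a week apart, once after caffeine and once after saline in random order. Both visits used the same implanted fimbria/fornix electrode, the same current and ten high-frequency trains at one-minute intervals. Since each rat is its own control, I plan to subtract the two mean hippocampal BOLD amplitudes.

Pairing is not enough, because rats can switch response states between visits. Roughly half of sessions begin with a lingering hippocampal response, suggesting afterdischarges, and their late responses are larger too. A switch can therefore masquerade as a caffeine effect.

Blind to treatment, label every scan by whether its first hippocampal response returns promptly to baseline. Average trains five to ten, then fit amplitude ~ treatment × state with a random intercept for rat. Also report state counts and the overall paired result, since caffeine might change which state occurs, biasing within-state comparisons.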